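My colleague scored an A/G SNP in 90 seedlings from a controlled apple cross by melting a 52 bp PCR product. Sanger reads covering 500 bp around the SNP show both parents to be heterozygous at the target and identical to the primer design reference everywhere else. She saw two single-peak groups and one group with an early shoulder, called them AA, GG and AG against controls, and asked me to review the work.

Start by comparing the parental reads with both primers, right out to their 5' ends. A mismatch on just one chromosome can delay that allele's amplification and make a heterozygote resemble the homozygote of the better matched allele. Here, all four parental chromosomes match both primers, so the seedlings have no such mismatch to inherit.

Her reading is sound. The single shouldered group contains the heterozygotes, and the controls identify the two homozygotes. She should report the genotypes as called and keep using the assay, with no further sequencing of the primer sites.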